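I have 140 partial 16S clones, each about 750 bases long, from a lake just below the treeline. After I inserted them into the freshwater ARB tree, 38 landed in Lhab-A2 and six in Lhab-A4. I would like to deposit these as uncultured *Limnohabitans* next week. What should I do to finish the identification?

Depositing them now could put the name *Limnohabitans* on relatives of *Polaromonas*. Lhab-A2 appears to contain both, and either could inhabit your lake. So few bases separate these genera that small errors in the reference alignment can change the tree, and bootstrapping cannot expose them.

1. Export references from across both tribes. Add near-full-length sequences of cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and every other neighbouring genus.
2. Most importantly, strip all gaps and realign references and clones together in MAFFT.
3. Select a substitution model from the data, and build maximum likelihood and Bayesian trees.
4. Repeat with the original alignment, and with everything trimmed to your region. Trust groups supported at both lengths after realignment.
5. If Lhab-A2 splits, see which part each clone joins. Where covered, the R-BT065 and Rho-BAL47 probe targets should both be present in the *Limnohabitans* part, LimD, and absent from the other.

Name a genus only where stable placement and available signatures agree. Deposit the rest, including the unresolved Lhab-A4 clones, as Comamonadaceae with their tribe labels.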